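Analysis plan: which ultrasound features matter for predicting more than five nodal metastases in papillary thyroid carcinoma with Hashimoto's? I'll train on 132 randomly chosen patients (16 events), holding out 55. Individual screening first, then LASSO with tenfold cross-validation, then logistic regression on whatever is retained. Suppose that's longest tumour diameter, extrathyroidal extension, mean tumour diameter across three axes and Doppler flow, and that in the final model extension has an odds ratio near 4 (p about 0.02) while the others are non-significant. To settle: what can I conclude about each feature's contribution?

Each coefficient measures what a feature adds with the other three held fixed, so overlap between the inputs matters. Extension and Doppler flow may both accompany aggressive growth, but they describe different properties and are probably only moderately correlated with size or each other. That is unlikely to destabilise the model badly. The two diameters are another matter, because the longest diameter is essentially one of the three measurements averaged into the mean. Their correlation is probably around 0.95 or higher, which would inflate their variances roughly tenfold and their standard errors about threefold. The model is effectively asking whether longest diameter matters at a fixed mean diameter, which is largely a question about shape. Both can be non-significant even if size is a strong predictor, and LASSO does not guarantee that only one survives.

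The selection steps also do more than remove weak variables. Screening and LASSO use the same 16 events as the final regression, favouring features that look strong by chance and making ordinary p-values optimistic. An odds ratio of 4 at p = 0.02 already implies a 95% interval of roughly 1.2–13, before allowing for selection. With only four events per retained predictor, a moderate Doppler effect could easily be missed. The held-out set will contain only about seven events, too few to resolve these contributions.

Extension is therefore a plausible predictor after adjustment for size and flow, although its odds ratio is imprecise and probably overstated. It cannot be called the only or the strongest contributor. The individual diameter results say almost nothing about whether size matters, since each masks the other, and Doppler flow remains undetermined. The model should be refitted with one size measure chosen on clinical grounds, or the two diameters tested jointly, with the entire selection procedure bootstrapped to assess stability. Size may well then emerge as a predictor.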